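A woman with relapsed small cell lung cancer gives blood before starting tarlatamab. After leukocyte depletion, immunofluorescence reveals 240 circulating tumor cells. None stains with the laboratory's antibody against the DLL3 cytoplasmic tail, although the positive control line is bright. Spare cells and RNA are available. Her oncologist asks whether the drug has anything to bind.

Most people would calculate 0/240 and declare the target absent. But staining requires the tail epitope, whereas tarlatamab requires the extracellular domain. Splicing can apparently alter the first and spare the second. Zero therefore fits both low expression and a treatable variant, and control cells cannot reveal her splicing.

Separating these explanations takes different measurements. Report "cytoplasmic epitope not detected", stain unpermeabilized spare cells for the extracellular domain, and sequence the transcript's tail-encoding region alongside the positive control. Surface staining with altered splicing supports a false negative, although this follow-up is not clinically validated.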